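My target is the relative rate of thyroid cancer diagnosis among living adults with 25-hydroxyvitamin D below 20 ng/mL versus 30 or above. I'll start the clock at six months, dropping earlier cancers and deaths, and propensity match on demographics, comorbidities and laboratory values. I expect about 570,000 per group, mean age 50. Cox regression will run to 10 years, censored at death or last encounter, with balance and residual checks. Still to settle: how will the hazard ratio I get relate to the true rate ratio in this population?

My first thought is that deficient patients will probably die sooner, even after matching, and so have less time in which to be diagnosed. But the target is a diagnosis rate among the living. Cox regression censored at death estimates the cause-specific hazard ratio, which is exactly that comparison. Someone who dies stops contributing both events and time at risk. Unequal mortality would affect the ten-year cumulative probability of diagnosis, but that is a different quantity.

Could death still leave survivors with different underlying cancer risks? It could if some unmeasured trait strongly drove both. At a mean age of 50, I'd guess that the groups' mortality differs by a few percentage points over follow-up. Even if an extra 5% died and had twice the usual thyroid cancer rate, the survivors' rate would fall by only about 5% by the end, and less on average. Thyroid cancer itself rarely kills before diagnosis, and the rate among actual survivors is what is wanted anyway.

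Censoring at last encounter deserves a separate thought, because those people may be alive and diagnosed elsewhere. To shift the ratio appreciably, departure would have to be related to impending diagnosis, and differently so in the two groups. Losses from moving or changing insurance should mostly cost precision, and nothing described suggests a strong differential effect.

So I expect the hazard ratio to approximate the true diagnosis rate ratio well, within sampling error and assuming that matching has dealt with the important confounders. It applies to the matched population, classified by measured vitamin D, who are alive and free of thyroid cancer at six months. If the residuals show that the ratio changes over time, I'd report it by period. I would keep the cause-specific model, since a Fine–Gray model would fold mortality differences into the estimate and answer another question.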